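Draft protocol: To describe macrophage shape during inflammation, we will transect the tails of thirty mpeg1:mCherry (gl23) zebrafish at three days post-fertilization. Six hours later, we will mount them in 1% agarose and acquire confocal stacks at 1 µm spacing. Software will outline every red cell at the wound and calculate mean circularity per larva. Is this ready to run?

Comments: Admission to the dataset depends on one marker alone. Markers earn their names from limited surveys, and other lineages can turn out to express them, mixing their traits into the description. Neurofilament-M is a traditional ganglion cell stain, for example, yet in the young chick retina it also picks out precursors of the other neuronal classes.

Your sampling time coincides with peak recruitment of neutrophils, which are rounder than macrophages. Any that are red will raise mean circularity, and might be described as a rounded, activated macrophage subset.

The gl23 line does label some neutrophils. With mpx:GFP (i114), expect both colours in about one of every seven labelled wound cells, far more than with the colour-swapped reporters. Filtering out round cells would bias your measurement, so make these changes before running.

1. Cross gl23 to i114 and select larvae carrying both.
2. Image both channels, using single-transgenic siblings to set thresholds.
3. In individual slices, classify cells uniformly filled with both colours as neutrophils.
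4. Measure macrophage circularity in the remaining red cells, retaining those whose green is confined to inclusions.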